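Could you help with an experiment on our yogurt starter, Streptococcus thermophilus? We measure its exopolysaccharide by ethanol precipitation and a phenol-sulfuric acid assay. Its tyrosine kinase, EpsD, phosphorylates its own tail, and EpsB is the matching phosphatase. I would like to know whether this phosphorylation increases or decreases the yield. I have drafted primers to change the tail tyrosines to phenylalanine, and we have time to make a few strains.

Yield from a tail mutant reflects lost hydroxyl groups as well as lost phosphate. Those hydroxyls can hold neighboring kinase subunits together, so phenylalanine may loosen the oligomer just as phosphorylation does, reversing your answer.

Keep the tyrosines. Change EpsD's Walker A lysine to alanine, delete epsB in a second strain, and combine both changes in a third. Assay them beside the parent. More polymer with inactive EpsD and less without EpsB indicates inhibition, while the opposite indicates stimulation. If EpsB works by reversing EpsD's activity, the double mutant should match the lysine mutant.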